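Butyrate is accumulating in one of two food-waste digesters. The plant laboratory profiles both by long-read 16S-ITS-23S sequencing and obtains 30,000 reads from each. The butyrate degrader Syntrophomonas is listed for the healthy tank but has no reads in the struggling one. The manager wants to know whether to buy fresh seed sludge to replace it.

**1. Do the profiles show that the tank has lost this genus?**

No. The tempting limit of 3/30,000, or 0.01%, must be divided by the organism's recovery relative to the community, which can approach zero. Even a genus holding a tenth of the community can go unseen. Detection in the healthy tank does not measure recovery in the other.

**2. What should be measured before buying?**

Assay the struggling tank's existing extract with different primers, pairing Syntrophomonas qPCR with total bacterial qPCR. Run known positives and extraction blanks too. If the target stands well above the blanks, the zero was false and cannot justify the purchase. If it does not, quote the validated qPCR detection limit as a proportion of 16S copies. Without a second assay, give the manager no abundance figure.

**3. Does every workflow have this weakness?**

That is unknown, since findings are sparse and inconsistent. The laboratory should take a defined mixture of digester strains through its entire procedure and look for every member. Success vouches for those strains alone.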